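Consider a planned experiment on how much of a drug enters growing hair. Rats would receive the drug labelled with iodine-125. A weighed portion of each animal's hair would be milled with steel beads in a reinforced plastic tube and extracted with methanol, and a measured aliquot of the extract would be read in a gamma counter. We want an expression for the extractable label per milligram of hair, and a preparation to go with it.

Most people would add the methanol directly to the milling tube and divide the result by the starting hair mass. To see whether that is sound, write the signal as

S = k × c × m × f + B + T.

Here k is the response per unit of analyte, c is the extractable amount per milligram, m is the hair mass extracted, and f is the fraction of extract measured. B is the ordinary background, and T is the signal from contaminants gained by extracting in the milling tube.

In untargeted LC-MS of hair, T matters. It raises the blanks and can cause overlapping metabolites to be discarded. One therefore transfers the dry powder to a clean tube before adding solvent and uses the transferred mass for m.

This detector, however, counts photons from radioactive decay. Compounds from the plastic or beads carry no iodine-125, so T is zero however much of them dissolves. That leaves

c = (S − B) / (k × m × f).

A transfer would lose powder and remove no signal. Extract in the milling tube, obtain k from a counting standard, and use the starting hair mass for m.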